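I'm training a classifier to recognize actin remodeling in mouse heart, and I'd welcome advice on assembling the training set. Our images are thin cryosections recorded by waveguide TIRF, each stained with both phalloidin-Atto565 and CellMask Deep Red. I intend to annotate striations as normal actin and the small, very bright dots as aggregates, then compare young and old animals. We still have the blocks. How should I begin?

Begin with fresh sections, because your classifier could learn a staining artifact. Phalloidin paired with CellMask produces bright dots on waveguides, with Atto565 and Atto647N alike. Train on phalloidin-only sections. Image membranes from adjoining sections on different chips, first bleaching chip-bound dye through the waveguide until the background flattens. In the old images, mark scattered dense dots as probable artifacts and leave them out. The evidence is slim, so compare single and combined staining at matched settings. Only dots that persist without CellMask deserve investigation as possible aggregates.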